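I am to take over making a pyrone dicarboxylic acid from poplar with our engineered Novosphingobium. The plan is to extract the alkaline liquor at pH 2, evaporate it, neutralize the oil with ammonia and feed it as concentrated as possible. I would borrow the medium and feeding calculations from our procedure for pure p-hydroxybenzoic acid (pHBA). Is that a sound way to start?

Those calculations assume one ammonium per pHBA, but my oil could bring about four. Concentrated feed of this kind can convert poorly, though I couldn't say whether ammonium or other extracted organics would be to blame.

I need the actual base demand, a pHBA assay and the culture's total ammonium, counting pH adjustments. Extraction at pH 5.5 followed by back-extraction into water gets the ratio near one, without any proven conversion benefit at the same strength. I'll test dilutions first and try that route if none gives enough product.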